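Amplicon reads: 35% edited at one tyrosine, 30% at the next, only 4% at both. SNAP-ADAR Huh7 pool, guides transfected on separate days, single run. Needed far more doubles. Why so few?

I'd suspect the separate transfections first, so deliver both guides in one mix. Short SNAP-ADAR guides seem to edit and leave, so even overlapping ones needn't be staggered. Independent editing would give about 10% doubles (35% of 30%), so 4% suggests the edits tend to land on different molecules. Even at independence, these efficiencies won't give you many.

1. The two transfections may have reached different cells. Besides co-delivering, use a clone or sorted cells with uniform SNAP-ADAR expression to raise editing overall.
2. Transcripts edited first may be replaced before the second guide acts, particularly if the mRNA is short-lived. Co-delivery removes the gap. Harvest about 24 hours after the last dose.
3. If the binding sites overlap, the first edit may create a mismatch for the second guide. Lasting blockage is less likely, unless your guides are long or bind unusually tightly.

As this is one run, compare each guide alone, both together and both sequential orders in duplicate, matching total oligo with a non-overlapping guide that also recruits the enzyme. If co-delivery lifts doubles to 10% or more, delivery or timing was the problem. If it lowers editing at each site relative to the matched singles, that points to interference.

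Order a guide spanning both tyrosines, with a C opposite each target A, only if the pair still interferes. If you need nearly every molecule changed, use knockdown plus a double-mutant cDNA.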